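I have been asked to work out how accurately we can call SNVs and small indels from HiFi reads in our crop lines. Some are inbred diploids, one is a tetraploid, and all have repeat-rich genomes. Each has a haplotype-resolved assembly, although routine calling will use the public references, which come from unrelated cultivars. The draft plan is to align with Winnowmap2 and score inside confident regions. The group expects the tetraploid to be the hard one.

Those unrelated cultivars are what catch my eye. Our lines will carry sequence their references lack, and its reads will settle on related repeats, even inside confident regions at mapping quality 60. The resulting false variants can cost more accuracy than polyploidy.

I'll start with minimap2. Winnowmap2 ties it in humans, but I expect lower F1 here. The evidence is thin and minimap2-derived truth may favor minimap2, so I'll run both.

For truth, I'll align each haplotype to its reference with asm5, or asm20 at high divergence, keeping regions that are one-to-one in every haplotype. I'll run HaplotypeCaller at the true ploidy, dropping calls with quality by depth below 2, or 5 for single-base indels. Detection and dosage each get precision, recall and F1, split by variant type and depth.

Then I'll simulate 10-fold and 30-fold reads from each assembly and call with and without an origin filter, which keeps reads drawn more than half from one-to-one regions. If filtering restores precision and stops it falling with depth, mismapping is responsible, and I'll benchmark a closer reference.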